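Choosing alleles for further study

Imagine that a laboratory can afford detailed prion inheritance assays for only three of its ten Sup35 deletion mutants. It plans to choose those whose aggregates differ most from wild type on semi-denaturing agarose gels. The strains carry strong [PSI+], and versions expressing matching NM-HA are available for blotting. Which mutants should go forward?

Rank the mutants using tracer-free strains, run beside wild type at matched Sup35 levels and probed with anti-Sup35. A shortlist based on NM-HA could discard a real defect. In 74-D694 with strong [PSI+], one matching copy erases the slight aggregate enlargement caused by deleting residues 98–111. Some mutants escape this masking, so its effect on a new allele cannot be assumed. If later assays require a tag, use full-length Sup35 and confirm that it reproduces the untagged result. Advance the alleles with the clearest reproducible tracer-free shifts.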